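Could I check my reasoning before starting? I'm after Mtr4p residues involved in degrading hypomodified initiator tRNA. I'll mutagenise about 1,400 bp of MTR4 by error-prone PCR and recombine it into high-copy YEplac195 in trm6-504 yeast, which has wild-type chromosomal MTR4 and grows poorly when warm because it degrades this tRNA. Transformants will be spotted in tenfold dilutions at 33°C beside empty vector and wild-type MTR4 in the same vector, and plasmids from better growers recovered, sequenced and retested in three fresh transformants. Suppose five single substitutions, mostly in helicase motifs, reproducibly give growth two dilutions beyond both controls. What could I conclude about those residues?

You could conclude that the five substitutions are dominant suppressors of trm6-504 at high copy, and that the residues are strong candidates for being needed in Mtr4p's degradation of hypomodified initiator tRNA.

These cells grow poorly because they destroy a tRNA that would still work, so slowing its destruction improves growth. Since chromosomal MTR4 is intact, a plasmid that simply made no usable protein should behave like empty vector. Your mutants must therefore be doing something active, most likely binding the tRNA or TRAMP partners such as Trf4p and then failing to finish the job. Changes in helicase motifs fit that well, because they can cripple ATP hydrolysis or unwinding while leaving the protein folded.

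Would the rescue disappear at normal dosage? It might, since a mutant competes better when it outnumbers the normal protein. But that is how this screen makes a defective protein visible. Overexpression would mislead you if extra Mtr4p of any kind rescued growth, for example by pulling partners into incomplete complexes. Wild-type MTR4 in the same vector tests exactly that, and your mutants beat it by roughly a hundredfold on the spot series. The difference therefore comes from the substitutions, and your conclusion doesn't require them to work at single copy.

Retesting recovered plasmids in three fresh transformants also rules out chance chromosomal suppressors, and having one substitution per clone ties each effect to a residue.

So your reasoning holds, and I'd go ahead. The result would point to Mtr4p's helicase activity being important for this turnover, and a Northern blot for restored initiator tRNA would be the natural next step in characterising the hits.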